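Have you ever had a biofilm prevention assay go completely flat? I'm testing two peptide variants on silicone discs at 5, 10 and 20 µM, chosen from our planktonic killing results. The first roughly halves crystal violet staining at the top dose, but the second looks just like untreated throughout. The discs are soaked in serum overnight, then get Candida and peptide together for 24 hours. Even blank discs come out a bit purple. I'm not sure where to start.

Flat results are common in this assay, and my best bet is that the second peptide is below its active concentration. Planktonic killing, particularly in buffer, often overstates potency in growth medium with a heavy inoculum. Salt can weaken one cationic variant far more than another, so each may need its own dose range. Even your better variant only halves staining at 20 µM, so a modest potency difference could explain everything.

Next, the serum coating may bind the peptide or carry over enough protein to neutralise it, especially if it is the more hydrophobic variant. Rinse coated discs in PBS and move them to fresh wells before inoculating.

Purple blanks are expected because silicone and serum protein retain crystal violet, but high background can hide small effects. Use 0.1% stain, transfer discs to clean wells before extraction and subtract serum-coated blanks. Include a peptide-only blank too.

I'd run one plate with both peptides at 10, 20, 40 and 80 µM on coated and uncoated discs, plus wells without discs, using the same medium and inoculum. Include amphotericin B as a positive control and inspect everything before washing. Activity only at higher doses points to potency, while activity lost only on coated discs implicates serum. If growth is unaffected everywhere, check the stock in your original killing assay. If that uses low-salt buffer, run it in PBS alongside to test for salt sensitivity.

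If the discs look clearer but stain equally, switch to XTT or colony counts after sonication, since crystal violet also stains dead cells.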